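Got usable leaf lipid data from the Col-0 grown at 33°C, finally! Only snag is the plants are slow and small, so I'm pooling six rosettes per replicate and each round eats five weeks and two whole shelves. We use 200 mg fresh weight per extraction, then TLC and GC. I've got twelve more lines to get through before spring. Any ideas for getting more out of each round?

I'd shrink the extraction first. At 200 mg from six rosettes, each plant gives you about 33 mg, which is plenty for total fatty acids, and two or three should support TLC of the major lipids.

1. Screen the lines by direct transmethylation if overall composition is informative. Heat 10 to 20 mg of leaf in 1 mL of 2.5% sulfuric acid in methanol at 80°C for an hour, with about 10 µg of 17:0 standard. Add 1.5 mL of 0.9% NaCl and extract into 200 to 300 µL hexane. One plant becomes one replicate, although changes confined to a minor lipid class can be missed.
2. For lipid classes, try 60 to 70 mg from two rosettes. Scale the solvents down, load more of the extract in a narrow band, and take the final FAMEs up in about 50 µL in a vial insert. Lower the GC split if needed. Minor classes such as PI and PA will run out of signal first.
3. Log humidity at plant height and aim for at least 80%. Above about 32°C, drier air can stunt even well-watered plants, probably because water loss outpaces uptake. The threshold is approximate, so if yours is lower, try one tray with a vented cover, checking it stays at 33°C. If the rosettes grow larger, use covers or a humidifier for all twelve lines and repeat your Col-0 baseline.
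4. Pack the plants more tightly. Rosettes this small should fit 4 cm cells, provided you use capillary matting or check the water daily.
5. Consider establishing plants at 22°C and shifting them to 33°C for the last ten days or so, since 18-carbon fatty acids can take over a week to adjust. You'll get much more tissue and free the hot shelves, but it measures acclimation and won't be comparable with your existing data.

Before committing, split one Col-0 extract into portions equivalent to 200, 70 and 35 mg, and take the smallest that gives the same composition. Include a blank silica scrape, because background 16:0 and 18:0 matter more at small scale.

With two plants per replicate, the same shelves hold three times as many samples. Keep four or five replicates per line, randomise positions and include Col-0 in every round. Quench harvests straight into 75°C isopropanol with 0.01% BHT and store at −20°C or colder, so you can resow that day. If TLC becomes the bottleneck, a lipidomics facility can usually work from single rosettes.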